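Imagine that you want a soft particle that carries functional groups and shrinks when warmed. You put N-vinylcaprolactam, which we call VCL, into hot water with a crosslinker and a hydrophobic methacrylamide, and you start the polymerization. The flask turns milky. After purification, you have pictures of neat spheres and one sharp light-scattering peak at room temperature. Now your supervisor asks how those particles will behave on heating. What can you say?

A particle can be round and uniform whether or not it contains any VCL, so those data cannot answer the question. You might reason that the faster methacrylamide builds a core and VCL coats it later. But VCL may never join. With short-spacer pyrazole methacrylamides, a batch feed around 15 mol% can give you practically pure comonomer particles that ignore temperature. Perhaps the growing chains become too hydrophobic for VCL, though that is unproven.

So first find out what you made. Dialyze it, dry it and weigh out m grams. Take a proton NMR spectrum in deuterated chloroform with a known quantity of benzyl benzoate. For a pyrazole, pick a signal above 6 ppm that the standard does not overlap.

Divide that integral by its proton count, and do likewise for the standard. The first result divided by the second, times the moles of standard, gives n, your moles of comonomer. Subtract the comonomer's mass from m and divide by 139.2. Ignoring crosslinker, that gives v, your moles of VCL. Your comonomer fraction is n/(n + v).

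Next, measure size at 20 and 50 °C. No change, together with missing poly(VCL) signals, tells you VCL was left out. If size and polydispersity both climb, suspect aggregation, which can hide shrinkage. Confirm a collapse by turbidity and by poly(VCL) signals fading in heavy water, then cool to see it reverse.

How do you get VCL in? Your best choice is a long-spacer methacrylate, since the pyrazole versions follow the feed from 5 to 15 mol%. Failing that, use less comonomer, or add it about three minutes after initiation. Some enrichment will persist, so tune the delay by NMR, and take new images because shape can change.

Remember that this knowledge comes from a few pyrazole monomers, with spacer and polymerizable group changing together. For other chemistry, check for yourself, and don't treat 15 mol% as a universal boundary.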